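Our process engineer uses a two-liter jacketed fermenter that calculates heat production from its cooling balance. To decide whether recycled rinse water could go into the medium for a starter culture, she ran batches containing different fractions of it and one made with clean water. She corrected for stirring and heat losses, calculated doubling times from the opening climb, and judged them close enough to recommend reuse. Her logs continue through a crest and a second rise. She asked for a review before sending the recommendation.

A cooling balance records the same metabolic heat as an ampoule calorimeter. Its running total follows biomass made and nutrient spent, and successive crests appear as the culture changes metabolism. Her doubling times cover only the first phase. They also merge maximal rate with nutrient saturation, so opposing changes can pass unnoticed. She should compare both properties in every phase, as follows.

1. Integrate the corrected power P to obtain H, and draw P against H.

2. Separate consecutive phases at the peaks and shoulders, without summing them or restarting H. Drop transitions and late stress tails.

3. Model each as P = r0·H·(H0 − H)/(H0 − H + Hf), with maximal rate r0, exhaustion heat H0 and half-saturation constant Hf. For a substantial inoculum, add its heat equivalent to the leading H.

4. From the phase's peak (Hm, Pm), try values of s between 0.5 and 1, computing H0 = Hm/s, r0 = (Pm/Hm)·s/(2s − 1) and Hf = Hm·(1 − s)²/[s(2s − 1)]. Repeat with nearby peak positions and keep the smallest residuals.

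5. Look for a residual standard deviation under roughly 1.5% of peak power, and a first-phase starting slope matching r0·H0/(H0 + Hf). Vary the range and peak height to test stability. Distrust separate r0 and Hf values near s = 0.5, and leave unfitted any phase peaking before H0/2.

6. For matching phases, compute x = Hf,control/(Hf,control + Hf,dose) and y = x·r0,dose/r0,control.

7. Plot y against x, connecting increasing rinse-water fractions. Clean water sits at (0.5, 0.5). Travel straight down shows reduced maximal rate, toward the origin reduced affinity, and sideways compensation. A y above 0.5 shows stimulation.

Her recommendation should rest on both coordinates for all phases, and any IC50 should name its phase and quantity. The affinity is only descriptive, and heat must track biomass within each phase. Transfer between laboratories is untested, so she should repeat the control and check heat against biomass samples.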